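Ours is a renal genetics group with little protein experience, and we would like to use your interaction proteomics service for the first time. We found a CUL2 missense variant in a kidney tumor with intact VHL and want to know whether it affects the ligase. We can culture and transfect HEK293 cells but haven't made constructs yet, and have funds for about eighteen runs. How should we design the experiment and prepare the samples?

I would compare wild-type CUL2, the variant and empty vector in three independent replicates, each with and without MLN4924 (1 µM, four hours), which blocks cullin activation and traps substrates. That makes eighteen runs.

Order sequence-verified constructs with an N-terminal 3xFLAG tag. First, adjust DNA amounts until westerns show equal, near-endogenous expression.

Transfect one 15 cm dish per sample. At 48 hours, wash twice in cold PBS, snap-freeze the pellets and ship on dry ice, confirming submission details with us beforehand.

Reduced elongin B/C and VHL recovery suggests defective substrate receptor assembly, while reduced RBX1 or NEDD8 implicates the catalytic end. A cullin variant may also assemble normally yet weaken substrate capture. This is uncertain for CUL2, so compare HIF-1α recovered per VHL in the MLN4924 samples, by western if peptides are scarce. Normal binding doesn't prove activity, so also test whether the variant clears HIF-1α in CUL2 knockout cells, and check whether the tumor retains a wild-type allele.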